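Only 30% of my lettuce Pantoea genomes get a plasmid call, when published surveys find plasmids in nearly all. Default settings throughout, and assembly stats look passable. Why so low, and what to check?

Your plasmid caller is probably missing them. PlasmidFinder and similar databases favour clinical Enterobacteriaceae, so divergent Pantoea replicons, including the nearly universal large plasmid LPP-1, often fall below default thresholds.

To check, align a few negative assemblies against closed plasmids from the same species. Long matches covering much of LPP-1 would confirm a detection problem. Then rerun everything with geNomad, plus MOB-recon with Pantoea references added.

If they remain negative, inspect the unfiltered assembly graphs in Bandage, since fragmentation and length filters can hide plasmids. SPAdes occasionally drops a whole plasmid from both contigs and graph, so before calling one absent, map reads to those plasmids together with the isolate's assembly, looking for nearly complete plasmid coverage. Reassembling with plasmidSPAdes may recover others, though it misses those at chromosome-like depth. Confirm species by ANI too, because Pantoea is often misidentified.

Adding long reads on two or three negatives should settle any remaining doubt. Check the surveys' methods before comparing percentages, as closed genomes reveal more plasmids.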